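A pig swab can yield one influenza gene by PCR yet fail with subtyping primers, probably because those primers, proven largely on bird viruses, mismatch swine strains. Even a sample loaded with virus then goes untyped.

Likewise, the DNA of phage T4 carries sugars on its bases and registers low in dye-based assays, probably because they obstruct the dye. Too much then goes into sequencing pools. Both methods under-report an unfamiliar variant.

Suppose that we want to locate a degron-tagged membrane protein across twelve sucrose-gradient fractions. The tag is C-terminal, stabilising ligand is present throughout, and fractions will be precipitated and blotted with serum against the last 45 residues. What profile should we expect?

Here too a probe meets a variant, altered where it binds, and lost recognition would look like lost material. With serum in place of primers or dye, every fraction could appear empty, wrongly suggesting failed expression.

A tail polyclonal can miss a terminal fusion completely, even denatured and with all its residues, possibly for want of the free carboxyl group. The frequency is unknown, so check before fractionating:

1. Run parental and stabilised tagged lysates in duplicate.
2. Probe one blot with the serum, and one with an antibody against a distant region.
3. Look for a band at native mass plus tag mass.
4. Probe the gradient only with an antibody that shows it.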